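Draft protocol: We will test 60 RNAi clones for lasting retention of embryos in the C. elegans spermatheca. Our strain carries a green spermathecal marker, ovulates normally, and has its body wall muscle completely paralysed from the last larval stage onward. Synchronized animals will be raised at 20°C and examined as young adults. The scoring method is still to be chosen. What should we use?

Comments: The customary count of occupied spermathecae captures only an end state, which a second mechanism can preserve when the first fails. Thus annexin A2 still gets cut when one protease is inhibited, because another cuts close by. In ordinary worms, crawling may similarly clear embryos from a weak spermatheca, letting a defective knockdown score normally.

Such help requires body wall contractions. Yours cease before the first ovulation, so that route is already closed and the customary count will serve.

1. Grow empty vector and plc-1 controls in this strain with each batch.
2. Kill young adults and count occupied spermathecae blind.
3. Advance clones giving raised occupancy or embryo fragments.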